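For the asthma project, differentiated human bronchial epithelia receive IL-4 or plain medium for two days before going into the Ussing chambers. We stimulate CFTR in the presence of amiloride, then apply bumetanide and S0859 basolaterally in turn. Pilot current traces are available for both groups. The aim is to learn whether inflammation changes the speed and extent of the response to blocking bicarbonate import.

S0859 pushes current up briefly before bringing it down. This bump does not need CFTR and is inhibited by CaCCinh-A01, so calcium-activated chloride channels may carry it. IL-4 increases calcium-activated currents roughly tenfold and could enlarge the bump. Fitting whole traces could therefore make treated cultures seem slower even if bicarbonate handling were unchanged. The mechanism is tentative and these corrections are unvalidated, so keep all the checks.

1. Run separate controls for IL-4 and plain medium, since one cannot stand in for the other. Add amiloride, CFTRinh-172, cAMP agonist, bumetanide and finally S0859 or vehicle. Record the bump's amplitude, its duration and the final current. A response indistinguishable from vehicle needs no correction.
2. Titrate apical CaCCinh-A01 to the lowest dose and preincubation that remove the bump in both groups. Check that cAMP-stimulated current is preserved, because this compound can inhibit CFTR. Drop it if either test fails.
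3. Prepare test inserts with amiloride, the blocker if it passed, agonist and bumetanide. Add S0859 only on a flat trace, so that the bumetanide response stays out of the fit. End with CFTRinh-172 to locate zero CFTR current.
4. Fit I(t) = I∞ + A·exp(−t/τ), with I∞ the settled current and A the amplitude. With suppression, start once the bath has mixed. Without it, skip the duration found in step 1.
5. As an alternative, subtract each group's own baseline-corrected control, but only if it comes back to baseline. In some preparations S0859 reduces current without CFTR, and subtracting that removes part of the effect you want. Even a suitable control is approximate, as CFTR block shifts the driving force for chloride.
6. Refit from a later point and compare methods, since a moving τ suggests contamination. Label τ as apparent because drug access contributes.
7. Report plateau inhibition for both groups, as the bump should barely affect it. Make this the only result if an unsuppressed bump spans most of the fall.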